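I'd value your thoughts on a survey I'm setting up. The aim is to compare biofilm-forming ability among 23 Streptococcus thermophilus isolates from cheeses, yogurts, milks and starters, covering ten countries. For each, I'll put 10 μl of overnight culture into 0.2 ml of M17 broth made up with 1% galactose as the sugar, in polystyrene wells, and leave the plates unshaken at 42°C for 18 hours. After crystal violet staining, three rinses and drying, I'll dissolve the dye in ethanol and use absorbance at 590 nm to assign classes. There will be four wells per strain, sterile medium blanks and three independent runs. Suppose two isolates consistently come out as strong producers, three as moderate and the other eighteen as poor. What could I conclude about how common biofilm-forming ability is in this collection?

Crystal violet measures attached biomass, so a strain has to grow before it can score well. Modest differences in growth rate would largely even out over 18 hours, but your sugar is galactose, and most S. thermophilus strains use it poorly or not at all. They typically split lactose, ferment the glucose and export the galactose. Carryover from the inoculum and the other M17 ingredients would support only limited growth.

That means many of your eighteen poor producers may barely have grown, while the five better ones may simply be those that can use galactose. Repeat runs would reproduce that pattern, and sterile blanks wouldn't reveal it. Dividing by culture density wouldn't rescue wells with almost no growth, either.

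So you could conclude that at least five of the 23 can form biofilm on polystyrene, but not that the ability is uncommon. I'd repeat the survey in M17 with lactose, confirm comparable growth by reading optical density before rinsing, and assign the classes from those plates.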